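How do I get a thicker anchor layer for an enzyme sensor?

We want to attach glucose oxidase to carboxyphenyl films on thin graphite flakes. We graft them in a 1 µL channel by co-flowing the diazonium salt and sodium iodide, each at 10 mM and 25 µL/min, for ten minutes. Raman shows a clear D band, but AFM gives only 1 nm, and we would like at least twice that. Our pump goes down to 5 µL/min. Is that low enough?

You probably need to pump faster. Your residence time, channel volume divided by total flow, is already 1.2 seconds. Making aryl radicals from iodide also makes iodine, a very efficient radical trap. Its buildup is the likely reason that slow flow can give a monolayer, just as very fast flow does. The thickest films form in between.

Try 150 µL/min per inlet, which gives 0.2 seconds, and bracket it with 75 and 300. Keep all runs at ten minutes. That starting point has little evidence behind it across different channels, so let your own comparison decide.

Use flakes at matching channel positions, scratch through the film, and compare AFM steps before adding enzyme. Your D band reports attachment to graphite but cannot tell you how many layers sit above it. Once you have the best flow, increase the duration, allowing an hour or two to get much beyond 2 nm.

If your sensor mainly needs a film without holes, keep your present flow and try an hour instead. Slow, long runs favor dense coverage.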